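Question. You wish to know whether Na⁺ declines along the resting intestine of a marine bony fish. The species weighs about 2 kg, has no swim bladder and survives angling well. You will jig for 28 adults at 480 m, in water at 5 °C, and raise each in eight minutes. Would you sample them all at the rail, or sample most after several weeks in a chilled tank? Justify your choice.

Model answer. The quantity sought is a gradient along an open tube, and obtaining the tube involves pulling it quickly through a different solution. Entry of that solution at one end would establish a gradient whatever the walls were doing. The freshest sample is therefore not necessarily the most faithful.

An ascent at 1 m/s probably forces seawater into the intestine, and no swim bladder is needed for this. Anterior fluid gains Na⁺ and Cl⁻, its osmolality climbs, and its Mg²⁺ is diluted. Sampling only at the rail could thus show declining Na⁺ even if resting fish have no such decline.

The tank is the better choice. Place about twenty fish straight into aerated seawater at 5 °C, and sample the remainder at the rail as a capture-affected comparison. Stagger tank sampling between roughly nine days and seven weeks to confirm a plateau, with at least four days free of feeding and handling beforehand. Process both groups identically, and test group, segment and their interaction, allowing for repeated samples within fish. Holding also changes pressure, so a true depth effect cannot be excluded. Nevertheless, judge the resting gradient from the recovered fish, after checking that their gut fluid and plasma osmolalities nearly agree.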